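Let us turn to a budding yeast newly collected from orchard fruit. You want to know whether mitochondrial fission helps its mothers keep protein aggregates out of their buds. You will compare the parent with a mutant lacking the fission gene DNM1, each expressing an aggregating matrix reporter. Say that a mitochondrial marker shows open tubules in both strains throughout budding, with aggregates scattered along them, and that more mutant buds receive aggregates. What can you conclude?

Recall when this comparison misleads. In BY4741 yeast expressing the aggregating reporter mitoFluc, deleting DNM1 leaves aggregates mainly in mitochondrial nets, and fewer buds inherit them. Deleting the fusion gene FZO1 too keeps mitochondria tubular and raises inheritance above wild type. Wherever nets form, you therefore need both mutants.

Now look at our orchard yeast. Its mutant has open tubules, so there are no nets to confound the count. Use the single deletion, compare the fractions of buds receiving aggregates, and read the increase as poorer retention when fission is lost.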